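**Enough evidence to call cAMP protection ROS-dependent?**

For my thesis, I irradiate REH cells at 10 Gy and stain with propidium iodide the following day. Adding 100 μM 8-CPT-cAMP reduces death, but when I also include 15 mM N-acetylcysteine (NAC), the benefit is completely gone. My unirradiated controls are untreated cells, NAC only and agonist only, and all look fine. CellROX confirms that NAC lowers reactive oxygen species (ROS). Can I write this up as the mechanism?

**Accepted answer**

Not yet, because you are missing NAC plus 8-CPT-cAMP without irradiation. That mixture drives B-cell precursor leukemia cells into apoptosis, although each ingredient looks harmless. At your dose, expect a third or more to die. That alone could explain your vanished benefit.

Your CellROX result cannot settle it. Ascorbate lowers ROS too, without this lethality, so the killing seems to be separate from scavenging.

Run the missing control. If it shows clearly more death than either single treatment, set the NAC result aside. Don't subtract the background or assume that less NAC is safe.

Then redo the experiment with 100 μM ascorbate for one hour, followed by the agonist for 45 minutes before irradiation. Include vehicle, each compound and both, at 0 and 10 Gy. Once you know that the unirradiated pair is harmless and that ascorbate suppresses your treatment's ROS, compute 1 − (irradiated viability / matched unirradiated viability) at 24 hours.

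If the agonist lowers that value just as much with ascorbate present, the evidence goes against your mechanism. If its effect weakens, confirm with another compatible scavenger before writing.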